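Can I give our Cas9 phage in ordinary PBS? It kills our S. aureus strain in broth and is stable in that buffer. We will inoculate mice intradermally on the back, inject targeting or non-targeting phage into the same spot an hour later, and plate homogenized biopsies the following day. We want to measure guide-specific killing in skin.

Yes, PBS is suitable. Plain buffer becomes a concern on the skin surface, where a small dose dries within about a quarter of an hour and probably leaves bacteria unable to express Cas9 and its guide. That situation calls for a hydrogel. Your bacteria and phage are both inside the dermis, where tissue stays moist throughout the hours needed for killing. Go ahead with equal volumes and particle doses in both groups, then report mean log₁₀ CFU for non-targeting phage minus the mean for targeting phage.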